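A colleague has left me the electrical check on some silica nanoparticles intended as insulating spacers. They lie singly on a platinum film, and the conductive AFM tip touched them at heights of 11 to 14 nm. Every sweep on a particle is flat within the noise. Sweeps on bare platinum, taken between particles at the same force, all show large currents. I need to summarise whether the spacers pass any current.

At gaps below about 20 nm, leakage can give even an insulating particle a slope. Reports are mixed, with much lower limits on some instruments. Had I seen current, I would check where insulating and conducting references become distinguishable here, and interpret only greater heights.

But leakage adds current, and these sweeps show none to explain. The platinum readings confirm a working tip, and single particles have no interparticle contacts to fail. I'll report no detectable conduction through the spacers, stating our bias range and noise floor.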